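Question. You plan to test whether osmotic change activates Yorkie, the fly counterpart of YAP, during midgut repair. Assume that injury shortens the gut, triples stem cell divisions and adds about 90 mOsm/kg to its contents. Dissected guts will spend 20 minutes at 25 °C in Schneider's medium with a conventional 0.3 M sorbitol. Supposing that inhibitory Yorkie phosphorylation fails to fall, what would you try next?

Model answer. The treatment takes its size from convention and exceeds the change being studied more than threefold. When such a test disappoints, it is tempting to push harder. Yet some responses occupy a window, above which an opposing process takes over, so failure can mean overshooting.

Here the injury corresponds to about 0.09 M sorbitol. Moving to 0.5 M would take the experiment further from the animal, while giving up would discard a hypothesis that has never been tested at the relevant strength.

Mammalian YAP gives a specific reason to go down. Sorbitol at 0.2 M or more increases its phosphorylation, whereas 0.1 M, matching regenerating mouse colon, can decrease it through OXSR1 and induce target genes. Fly genetics supports a role for this pathway in gut repair, but does not establish the same reversal in explants, and even the mammalian findings differ between laboratories.

I would therefore compare 0, 0.05, 0.1, 0.2 and 0.4 M added sorbitol for 20 minutes in age-matched guts, measuring phosphorylated against total Yorkie. If the suspicion is right, the ratio should drop near 0.1 M and rise at the top dose. I would then hold the dose near 0.1 M, vary the time, and look for induction of Yorkie targets such as expanded.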